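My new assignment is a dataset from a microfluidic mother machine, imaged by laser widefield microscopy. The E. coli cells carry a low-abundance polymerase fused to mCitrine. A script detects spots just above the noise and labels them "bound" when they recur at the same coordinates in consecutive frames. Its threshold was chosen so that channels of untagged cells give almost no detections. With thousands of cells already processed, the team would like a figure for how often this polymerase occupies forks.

The threshold was tuned to reject cells without any fluorophore, so I have no idea how often it accepts an unbound one. Free fluorescent protein can pass a persistence test in tens of percent of cells. Automation and a large sample would only measure that error more precisely. Not every lab sees this, and I cannot assume a value for our device, so I will measure it.

I need mCitrine alone, driven by the polymerase gene's expression signals, loaded alongside the fusion and checked for similar brightness and growth. Both go through the unchanged script on several independent chips. With f as the fusion's fraction of spot-positive cells and b as the control's, I will estimate specific foci as (f − b)/(1 − b), assuming independence, and only if the gap clearly exceeds chip-to-chip scatter.

I will also image stationary-phase cells in salts, confirming that they do not elongate, since fork binding should vanish there. Finally, replisome subunits of known stoichiometry will establish the script's sensitivity. If the fusion matches free mCitrine, I will report no detectable binding at that limit.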